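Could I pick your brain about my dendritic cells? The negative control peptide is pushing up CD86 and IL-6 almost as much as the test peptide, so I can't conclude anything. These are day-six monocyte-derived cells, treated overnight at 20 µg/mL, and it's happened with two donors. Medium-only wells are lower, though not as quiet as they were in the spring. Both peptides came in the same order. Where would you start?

I'd start with endotoxin in the peptides or their solvent. Two peptides from one order could easily share it, and these cells respond to well under 1 ng/mL of LPS. Your raised baseline may be a second problem.

1. Test both stocks and the solvent with an LAL or recombinant factor C assay, including a spike recovery control because peptides can interfere. Aim for below about 0.05 EU/mL in the well. If they fail, dissolve fresh powder in endotoxin-free solvent, or request endotoxin-tested replacements.
2. Check what has changed since spring, especially serum, GM-CSF and IL-4 lots. Compare old and new reagents on one donor, and handle the cells gently, since replating alone can raise CD86.
3. Consider stress from solvent, residual TFA or aggregates. Check viability and look for precipitate, then lower the dose or change the salt form if needed.

On the next plate, run medium, matched vehicle, both peptides at 2, 6 and 20 µg/mL, and LPS at 10 ng/mL, each with and without the TLR4 inhibitor TAK-242 at about 1 µM. Inhibition of the control peptide response strongly suggests endotoxin. Polymyxin B is an alternative, though its blocking can be incomplete.

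If the response persists, try a control from another supplier, since TLR2 contaminants escape these tests. Retest the test peptide from a clean batch too, as its activity is equally in doubt.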